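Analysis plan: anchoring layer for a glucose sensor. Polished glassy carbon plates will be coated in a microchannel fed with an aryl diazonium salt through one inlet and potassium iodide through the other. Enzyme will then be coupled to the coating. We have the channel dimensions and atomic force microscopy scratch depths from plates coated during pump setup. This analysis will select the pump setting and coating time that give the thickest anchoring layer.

We will not extrapolate thickness toward slower flow. Accumulating iodine appears to destroy the aryl radicals, so slow flow, like very fast flow, can leave only a monolayer. We will instead seek the intermediate flow that maximizes radical concentration at the surface. Starting near 0.2 seconds of residence (channel volume divided by total flow), we will compare faster and slower settings at equal duration and channel position. That starting value rests on limited evidence from graphite, so we will extend the range until thickness falls on both sides. We will then fix the best flow and add thickness by coating longer.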